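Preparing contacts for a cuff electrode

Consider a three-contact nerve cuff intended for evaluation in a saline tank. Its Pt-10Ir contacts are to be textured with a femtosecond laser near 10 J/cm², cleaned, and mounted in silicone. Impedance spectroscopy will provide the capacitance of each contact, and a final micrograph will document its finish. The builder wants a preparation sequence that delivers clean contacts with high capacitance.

Clean the contacts on the laser stage with CO₂ snow, a jet of fine dry-ice particles. Set the nozzle at approximately 30° to the stage, texture one segment, spray it, and proceed to the next. Leave ultrasonic washing out of the subsequent assembly.

The customary bath is harsher than it appears. One minute of sonication in ethanol fractures this texture, releasing pieces up to about 10 µm long. A damaged contact nevertheless looks well textured and can pass final inspection. Sonicated contacts also have less capacitance, and generally less charge storage, than snow-cleaned ones. Fracture is one possible explanation for that difference.

Snow removes the visible loose nanoparticles and keeps the shape about equally steady during brief cycling. The builder should still expect to lose fragments up to about 4 µm and, as a rule, some of the uncleaned contact's charge storage. A cuff meant for implantation requires shedding and long-term performance tests before the process is adopted.

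For the tank prototype, sonicate only the blank metal and use snow once it is textured.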